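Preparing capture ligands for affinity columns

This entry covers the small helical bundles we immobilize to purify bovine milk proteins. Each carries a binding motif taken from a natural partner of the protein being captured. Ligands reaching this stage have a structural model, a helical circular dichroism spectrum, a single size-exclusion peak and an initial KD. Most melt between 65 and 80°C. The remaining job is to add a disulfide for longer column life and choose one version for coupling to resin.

Treat every new disulfide as a possible change in affinity, wherever it lies. A crosslink far from the motif can strengthen binding more than tenfold and outperform one beside it, which affects both capture and elution.

1. Establish a benchmark. In the natural partner, mutate the contacts that the graft lacks, and measure binding. The intact partner would set an unfair standard. A ligand already at the benchmark probably has little to gain.

2. List candidate pairs throughout the bundle. Accept interhelical positions with Cβ separations of about 3.5–4.5 Å and a modeled χ3 near ±90°, because these can close with little strain. Keep binding residues and those that support the motif's shape.

3. Build variants at different locations. Always include a scaffold-only pair connecting the far ends of the two helices that carry the motif. Also include a pair near the graft junctions and one linking the motif to the remaining helix. The reason is that apparent KD is approximately intrinsic KD/f, where f is the binding-competent fraction. Neither circular dichroism nor size exclusion measures f. A heat-resistant bundle may have displaced helices, and fastening their ends can reposition the motif.

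4. Assay all variants with the parent in the same session, including those intended purely for durability. Survey 5 nM to 50 µM, then give each protein its own twofold series around its estimated KD. A series suited to the parent may saturate a much tighter variant at every point. Lengthen dissociation to capture slow release.

5. Rank by affinity and off-rate, because melting temperature does not show whether the motif is correctly placed. Check for disulfide-linked dimers on a nonreducing gel, as avidity can imitate tighter binding. Do not reject a clean monomer because its gain seems too large. Compare it with the benchmark and, where practical, determine the structure of the complex.

The case for remote sites rests on few observations, and the explanation is an inference. Repeat the comparison for each new scaffold to learn which location works there.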